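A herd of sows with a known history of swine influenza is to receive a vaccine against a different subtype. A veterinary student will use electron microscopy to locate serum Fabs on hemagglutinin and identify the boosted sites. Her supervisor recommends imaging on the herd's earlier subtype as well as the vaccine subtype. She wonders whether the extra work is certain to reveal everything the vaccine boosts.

**1. Is the second protein sure to complete the map?**

No. It can recover a missed site, but not in every individual, and some sites may stay hidden on both proteins. In people given H2 vaccine, Fabs can newly appear at a site on H1 while going unseen on H2. That knowledge comes from one human donor at one epitope, so in pigs she should regard a miss as possible.

**2. How should she make and interpret the comparison?**

She should digest IgG from before and after vaccination and incubate each sample with each hemagglutinin separately. After size exclusion, staining and classification, she compares time points within each protein. A site appearing only on the earlier subtype does not itself prove boosting, so she tests the paired sera for a rise by quantitative competition on that protein.

**3. What if the first sow shows nothing extra?**

One animal is too few to justify dropping the protein. She should run all four complexes for a few more sows, and report sites absent from the vaccine hemagglutinin as undetected rather than unboosted.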